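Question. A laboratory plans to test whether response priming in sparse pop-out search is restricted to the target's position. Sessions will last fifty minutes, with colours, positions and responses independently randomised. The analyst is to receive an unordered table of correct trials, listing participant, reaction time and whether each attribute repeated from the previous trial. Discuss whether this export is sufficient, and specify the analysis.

Model answer. The export reduces a sequence to neighbouring pairs. Any effect that emerges after a longer gap then becomes unrecoverable, and is easily taken to be absent.

Here the loss favours a verdict of strict specificity. Limited evidence indicates that, for unknown reasons, responses two or more trials back can prime other positions even when the previous response does not.

The laboratory should export every trial in order, with item positions, colours and responses, and code about eight lags before dropping errors. A joint mixed regression should estimate the different-position benefit at lag one and over a prespecified older window, and test their difference. Both must exclude a meaningful benefit to support strict specificity. A distance-graded model should then be compared with complete transfer and no transfer, using AIC and held-out blocks.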